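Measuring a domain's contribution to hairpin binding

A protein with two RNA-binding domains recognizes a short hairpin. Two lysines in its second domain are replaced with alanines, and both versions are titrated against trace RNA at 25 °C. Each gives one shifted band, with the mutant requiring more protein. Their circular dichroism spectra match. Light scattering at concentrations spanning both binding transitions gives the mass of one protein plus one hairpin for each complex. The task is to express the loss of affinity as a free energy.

Both complexes keep the mass of one protein plus one RNA across their binding transitions, so their dissociation constants can be compared directly. Difficulty arises when disabling a domain in a self-associating protein leads to a larger assembly, making the Kd ratio a comparison between different kinds of complex. The measured masses exclude that here, and the usual analysis applies.

Quantify each lane and calculate the fraction bound as f = bound/(bound + free). With RNA well below Kd and the reactions at equilibrium, total protein approximates free protein, P. Fit each titration to f = P/(Kd + P), and estimate uncertainty from independent repeats.

Then calculate ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. At 25 °C, RT is 0.592 kcal/mol, so each tenfold increase in Kd corresponds to about 1.4 kcal/mol of lost binding energy.

Report both Kd values and give ΔΔG as the contribution of the second-domain contacts removed by the substitutions. The matching spectra argue against gross unfolding, and no further sizing is needed.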